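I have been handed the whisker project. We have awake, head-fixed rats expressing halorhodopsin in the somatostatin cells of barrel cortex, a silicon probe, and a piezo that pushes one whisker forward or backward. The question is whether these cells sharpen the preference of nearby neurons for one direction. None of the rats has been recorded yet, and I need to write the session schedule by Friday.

My first instinct is to run through every LED setting and keep the strongest. But awake cortex needs inhibition to hold recurrent excitation steady. If I remove too much, sensory responses could vanish and activity could stay bursty for good. I might ruin the preparation while choosing my setting. Interleaving would not rescue me, since the dark trials would come from the same altered cortex. If these cells work by restraining recurrent activity, I could then wrongly conclude that they do nothing.

So the order matters most.

1. I will record spontaneous firing and whisker responses before the LED ever comes on. I want sustained activity. Sparse bursts at this stage could mean bleeding, drilling heat, or too many penetrations.
2. With the whisker still, I will give brief pulses, starting dim, and keep the first intensity that clearly raises firing.
3. I will compute 100 × (on − off)/off for spontaneous population firing. The working range of 25–100% comes from mouse auditory cortex, so it needs recalibrating here.
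4. I will interleave trials, provisionally lighting from 500 ms before each deflection until 300 ms after it ends.
5. I will subtract each condition's own 200 ms prestimulus baseline, set negative responses to zero, and compare |F − B|/(F + B), where F and B are the forward and backward responses.
6. I will compare light-off rates, burstiness, and whisker responses with my first recording, both after calibration and at the end.

How sure am I of the danger? The lasting change is one lab's unquantified observation, the masking is an inference, and other labs' results with bright light are mixed. Brightness also does not tell me how strongly I am silencing. That is why I need steps 3 and 6 in every rat.

If the state shifts persistently, I will call a null unresolved and repeat gently in an unexposed animal. Even with a stable state, a null under partial suppression leaves room for a contribution.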